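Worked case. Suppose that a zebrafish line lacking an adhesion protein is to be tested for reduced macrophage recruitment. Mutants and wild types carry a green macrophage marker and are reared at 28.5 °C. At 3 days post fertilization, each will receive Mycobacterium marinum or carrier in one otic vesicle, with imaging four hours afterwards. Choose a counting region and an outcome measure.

The natural region is the cavity itself, which makes the score depend on cells crossing its boundary. Scores of this kind mislead when attracted cells stop on the outer side. This happens in the ear at 4 days, when macrophages enter less readily and accumulate nearby, so that an interior count runs low and can mask differences between groups.

These larvae, however, are injected at 3 days. At that age, macrophages enter well enough for an interior count at four hours to reveal a recruitment defect.

Use the vesicle wall as the boundary. Work through each image stack and count every labelled cell inside once. For each genotype, subtract the mean count after carrier injection from the mean after infection, and compare these net values.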